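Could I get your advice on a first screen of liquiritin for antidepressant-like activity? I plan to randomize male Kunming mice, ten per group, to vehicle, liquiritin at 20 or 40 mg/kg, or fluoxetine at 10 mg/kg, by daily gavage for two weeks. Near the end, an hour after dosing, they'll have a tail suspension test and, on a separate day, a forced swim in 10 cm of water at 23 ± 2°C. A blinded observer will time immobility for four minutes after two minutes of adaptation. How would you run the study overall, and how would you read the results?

I'm asking what separates treated mice from controls besides their response to inescapable stress. Gavage, handling and timing should cancel, provided every group gets the same vehicle and testing is interleaved.

General activity wouldn't cancel. A stimulant shortens immobility in both tests, so their agreement can't exclude it, and neither can fluoxetine working. But explaining a substantial drop would take appreciable motor activation, and I have little reason to expect that from a flavanone glycoside at these oral doses. I consider it unlikely, and a brief open-field session would settle it cheaply.

I also wonder about the water. Ten centimetres is a conventional depth, but large Kunming mice may reach the bottom with their tails. That should affect groups similarly unless their sizes diverge, so I'd expect some lost sensitivity at worst. I'd check with the largest mouse and deepen it if needed.

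I'd run the study essentially as planned, with weekly weights, open field on day 12, tail suspension on day 13 and swimming on day 14, each an hour after dosing. I'd keep the water temperature consistent, prevent tail climbing and compare each group with vehicle using Dunnett's test. Less immobility in both tests without increased locomotion would count as antidepressant-like activity, more convincingly if 40 mg/kg does at least as well as 20. Increased locomotion would leave that result ambiguous. If fluoxetine works and liquiritin doesn't, I'd call the screen negative at these doses. If neither works, I'd call it inconclusive, since 10 mg/kg oral fluoxetine is a modest dose. A positive result would justify moving to a chronic stress model.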